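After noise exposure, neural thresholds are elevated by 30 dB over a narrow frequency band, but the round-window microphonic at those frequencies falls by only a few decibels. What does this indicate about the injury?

Surprisingly little, because the round-window microphonic is a poor reporter of local damage. It is dominated by outer hair cells near the electrode, which respond passively to tones well below their characteristic frequency. Contributions from the tone's own place are attenuated by distance and largely cancel because phase changes rapidly there. A narrow patch of outer hair cells can therefore fail, costing 30 dB of amplification, while the microphonic barely changes.

Focal outer hair cell injury, often to the stereocilia, remains the likeliest explanation after noise. The preserved microphonic mainly shows that basal transduction and the endocochlear potential are largely intact. Inner hair cell damage or acute swelling of afferent terminals could also produce this pattern, although partial synapse loss alone usually reduces suprathreshold amplitudes with little threshold shift.

The quickest way to separate these is to record DPOAEs in fine frequency steps with low to moderate primaries, around 40 to 55 dB SPL. A notch where f2 matches the affected band implicates outer hair cells, as does broadened CAP masking tuning. Normal emissions with reduced CAP growth favour inner hair cells or their synapses. A less established check is to sweep a moderate suppressor across the band with a probe about an octave lower. The suppressible microphonic reflects the suppressor's place, so it should dip where outer hair cells are impaired.

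Repeat at two to four weeks to see what is permanent, then examine that region histologically. Inspect bundles and count synapses as well as cells, since surviving hair cells may not be working.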